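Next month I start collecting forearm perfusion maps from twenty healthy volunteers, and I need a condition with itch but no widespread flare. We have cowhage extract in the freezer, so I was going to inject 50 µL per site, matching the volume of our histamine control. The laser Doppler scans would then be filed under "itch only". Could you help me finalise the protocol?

Your "itch only" folder would fill with large flares. Cowhage leaves the surrounding skin quiet when delivered on spicules, but injection gives about ten times the vasodilated area, probably by recruiting deeper mechano-insensitive C-fibres.

Keep the 50 µL volume and replace the extract with β-alanine (8.9 mg/mL) or BAM8-22 (0.04 mg/mL) in synthetic interstitial fluid, pH 7.4. Do not reject BAM8-22 for releasing histamine, as any redness at this dose usually stays local. Supporting data are sparse, so first confirm in a few volunteers, alongside vehicle and histamine, that itch occurs and vasodilation stays near or below 1 cm².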